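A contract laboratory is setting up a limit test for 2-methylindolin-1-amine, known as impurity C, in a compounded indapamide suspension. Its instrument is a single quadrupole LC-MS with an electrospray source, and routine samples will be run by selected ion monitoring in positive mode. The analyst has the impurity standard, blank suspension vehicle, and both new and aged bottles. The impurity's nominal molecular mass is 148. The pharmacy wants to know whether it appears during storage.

**Question 1. Which masses should the analyst monitor?**

She should record m/z 147.1 as the provisional main channel and 149.1 as a separate supporting channel. Adding a proton predicts 149.1073, but this amine is easily dehydrogenated, which removes 2.01565 Da and can put most of the signal at 147.0917. Monitoring 149.1 alone risks passing a bad bottle, and an unrecorded channel cannot be recovered afterwards. Unit-mass channels replace the ±0.003 Da windows suitable for accurate-mass work.

The pattern is documented only thinly and may differ between sources. She should first scan a fresh standard under gentle conditions, then adopt the channel with the best repeatable signal-to-noise ratio in spiked vehicle. The lesser channel should be optional close to the detection limit.

**Question 2. What makes a peak at 147.1 trustworthy?**

Its retention time must agree with the standard's. The oxidised degradant, 2-methylindol-1-amine, gives a protonated ion with the same elemental formula, so even a high-resolution instrument could not distinguish them by mass. Ideally she injects both compounds. Superimposable peak shapes in the two channels indicate that oxidation probably follows the separation, whereas a peak at another time suggests a second compound already present.

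Because the degree of oxidation can change, she must also confirm a steady response and channel ratio at different concentrations, in solvent and vehicle, and from first injection to last.

**Question 3. If an aged bottle shows no impurity C, has it escaped hydrolysis?**

It may not have, because the liberated amine can oxidise further. She should look for such products, including [M+H−4H]⁺ at 145.1, and add a negative-mode channel at 234.0 for 4-chloro-3-sulfamoylbenzoic acid, the drug's other half. She then weighs the products against the fall in indapamide, whose acylated amino group allows normal measurement as [M+H]⁺.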